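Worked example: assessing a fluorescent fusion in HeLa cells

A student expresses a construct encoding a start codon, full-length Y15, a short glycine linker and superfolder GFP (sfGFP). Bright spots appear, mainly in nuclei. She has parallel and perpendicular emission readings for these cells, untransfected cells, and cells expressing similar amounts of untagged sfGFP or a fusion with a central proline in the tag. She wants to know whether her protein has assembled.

Compare the fusion's anisotropy with that of the two fluorescent controls. Subtract the untransfected background from each channel, then calculate r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), where I∥ and I⊥ are the parallel and perpendicular intensities and G corrects detector bias. Neighboring fluorophores exchange energy, so good assembly should roughly halve r.

Construct design can complicate this assessment in two circumstances. Limited evidence indicates that Y15 assembles weakly at the extreme C-terminus, which calls for moving it to the front or appending HA. A monomeric cargo may also cluster without forming visible spots. Here, however, Y15 already leads the protein, and sfGFP has the weak dimerization thought to help link fibrils into puncta. The student can keep her construct and read the data in the ordinary way.

Spots accompanied by reduced r, with diffuse controls retaining high r, indicate tag-driven assembly. Their nuclear location is normal for this fusion. To confirm, she should centrifuge lysates, expecting somewhat over half of the fusion to pellet while the controls remain largely soluble.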